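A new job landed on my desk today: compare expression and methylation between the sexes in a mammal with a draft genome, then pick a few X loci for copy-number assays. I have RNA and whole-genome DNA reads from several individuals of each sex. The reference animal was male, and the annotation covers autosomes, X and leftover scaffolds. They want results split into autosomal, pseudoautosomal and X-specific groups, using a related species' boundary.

Those three groups leave nowhere for the reference animal's Y to go. Long pieces of it could be sitting under X or autosomal names, and I would report their genes as male-biased. Neither a borrowed boundary nor a chromosome average would warn me.

So the DNA comes first. After normalising every individual to its autosomes, I'll calculate S = 1 − (mean female depth / mean male depth) for windows along all chromosomes and for each scaffold. I mustn't require coverage in both sexes, since empty female windows are what I'm looking for.

I expect peaks near −1 for X-specific sequence, 0 for autosomal or pseudoautosomal sequence, and towards 1 for Y. I'll start by flagging scores above 0.7, then see where Sry falls and adjust. Ambiguous windows stay unassigned, and a lower score doesn't rule out Y.

Flagged blocks need consistent coverage differences across individuals and a male-specific PCR product. Their genes then come out of the X and autosomal comparisons, and I'll base each assay prediction on the class I measured.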